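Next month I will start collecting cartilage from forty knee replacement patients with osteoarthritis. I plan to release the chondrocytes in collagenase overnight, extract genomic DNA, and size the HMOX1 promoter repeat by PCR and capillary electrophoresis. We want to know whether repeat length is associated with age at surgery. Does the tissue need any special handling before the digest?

No, your routine digest is suitable. Overnight collagenase treatment matters when you measure expression, because living chondrocytes respond to it and accumulate far more HMOX1 protein. Light fixation beforehand is appropriate when isolated cells must represent the proteins present in the joint.

You are measuring an inherited repeat in DNA, and its length stays the same however strongly the gene is expressed. Fixation would offer you nothing. Digest the cartilage unfixed, wash the cells, extract the DNA, and genotype with your usual controls.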